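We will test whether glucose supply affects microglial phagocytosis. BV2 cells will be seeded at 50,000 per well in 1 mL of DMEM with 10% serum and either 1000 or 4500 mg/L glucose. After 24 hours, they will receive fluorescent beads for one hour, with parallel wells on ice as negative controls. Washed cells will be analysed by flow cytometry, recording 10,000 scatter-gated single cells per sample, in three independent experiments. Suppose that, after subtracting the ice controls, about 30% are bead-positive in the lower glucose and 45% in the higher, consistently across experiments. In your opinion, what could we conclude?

You could conclude that BV2 cells kept for 24 hours in the higher glucose are more likely to take up beads in a one-hour assay. The difference is 15 percentage points, or 1.5-fold, and it reproduces across independent experiments.

The alternative to weigh is that the lower-glucose cells are simply starving, dying or fewer in number. For starvation to explain the result, they would have to use up most of their glucose. At 1000 mg/L, or about 5.5 mM, the medium starts at a normal blood concentration and provides 5.5 micromoles per well. Even allowing for the cells doubling or tripling, and a brisk consumption of roughly 0.5 picomoles per cell per hour, they would use only around 1 micromole in a day. They therefore remain well supplied, with 10% serum in both groups, and there is little reason to expect appreciable death or growth arrest.

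The readout is also a percentage of 10,000 gated single cells, so a modest difference in cell number would not itself lower it. Washing and scatter gating remove most dead cells and debris. To turn 45% into 30% through death alone, about a third of the gated cells would have to be dead or inert, which is implausible under these conditions. The ice controls account reasonably for beads stuck to the surface, so the remaining signal reflects active uptake.

Report the three paired results and their mean difference, using the experiment as the unit of replication. Describe the finding as greater bead phagocytosis in 25 mM than in 5.5 mM glucose, since the lower concentration is the more physiological of the two. The result supports an effect of medium glucose concentration on phagocytosis in this microglial line.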